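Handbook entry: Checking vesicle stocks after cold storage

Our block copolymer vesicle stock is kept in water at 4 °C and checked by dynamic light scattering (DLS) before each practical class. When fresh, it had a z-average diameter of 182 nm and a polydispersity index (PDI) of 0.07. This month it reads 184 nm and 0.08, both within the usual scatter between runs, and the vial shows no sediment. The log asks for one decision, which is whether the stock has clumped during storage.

A low PDI misleads when it is used to call vesicles uniform or to rank similar batches by width. Those claims need electron microscopy and a radius spread fitted from small-angle X-ray scattering. Here the log asks only about clumping, which DLS detects well, so the routine check is sufficient.

1. Invert the vial gently and sample it without filtering. Settling or filtration could remove the clumps you are looking for.

2. Use the same dilution, temperature and scattering angle as for the fresh stock, because each can shift the apparent size.

3. Take three readings, so that you can tell a change from ordinary scatter.

4. Compare the z-average and PDI with their original values, and look for a slow tail in the correlation curve. Aggregates scatter strongly and tend to raise both numbers.

5. Release the stock if nothing has changed. This month's values match the originals within scatter, so enter 184 nm and 0.08 and, provided the curve has no new tail, record that no aggregation was detected.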